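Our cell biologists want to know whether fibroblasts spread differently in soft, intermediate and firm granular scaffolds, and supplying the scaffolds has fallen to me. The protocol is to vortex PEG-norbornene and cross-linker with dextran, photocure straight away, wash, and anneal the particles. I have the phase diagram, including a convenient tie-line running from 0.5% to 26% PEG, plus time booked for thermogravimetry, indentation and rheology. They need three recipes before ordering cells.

My first impulse is to pick three tie-lines with increasingly concentrated PEG-rich ends. But those are equilibrium values, and we cure freshly vortexed material whose phases seem to be partly mixed together. Overall PEG, P, should govern polymer content. Choosing by endpoints could leave the biologists comparing scaffolds that are alike or labeled in the wrong order.

So I will set P at 2.4, 3.6 and 5.0%. Doubling it may add only about half again to the polymer content, which rules out closer spacing. All three can share my tie-line, provided they sit well within the two-phase region with the dextran-rich phase dominant.

Stiffness also tends to drop as the dextran-rich to PEG-rich volume ratio grows, perhaps because the cross-linker partitions. That ratio is VR = [(Pt − P)/(P − Pb)] × (ρt/ρb). With my endpoints Pt = 26 and Pb = 0.5, and densities of 1.0 and 1.1 g/mL, I get about 11.3, 6.6 and 4.2. Since P and VR move together, I need extra batches with different dextran at fixed P.

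Those extras also test my premise. Equal P on different tie-lines should give similar pellets. If they follow the endpoints, we may be nearer equilibrium than I think.

I will put the lamp beside the vortexer and time each transfer identically. Much over half an hour of standing could enrich the pellets markedly, and an hour might leave almost nothing.

Next I will wash, swell and pack every batch the same way, then divide the mass lost at about 350–425 °C by wet mass. Water between particles makes this lower than their internal concentration. A straight line against P, with an intercept, lets me interpolate contents.

Finally, I will regress modulus on P and VR, test predictions on withheld formulations, and choose three recipes. Individual particles scatter badly, so annealed-scaffold rheology must confirm the order. The rule rests on little data from one polymer pair, and I will recalibrate if I leave 2.2–5.3% PEG or about 22–39% dextran.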